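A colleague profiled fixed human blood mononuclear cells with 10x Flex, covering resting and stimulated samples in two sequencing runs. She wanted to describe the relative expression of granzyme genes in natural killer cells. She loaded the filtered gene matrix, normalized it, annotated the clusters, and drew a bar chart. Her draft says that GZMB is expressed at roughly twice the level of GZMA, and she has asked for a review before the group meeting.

The chart cannot yet support that sentence. Flex usually sums about three probe pairs per gene, and pairs targeting the same transcript can differ by over a hundredfold. One or two often carry the total. Having one effective pair instead of three could lower a reading about threefold, which exceeds the reported difference. I recommend the following reanalysis.

1. Load the raw probe-by-barcode matrices and restrict them to called cells. The gene matrix conceals the imbalance.
2. Pool resting and stimulated cells, and find the mean of every probe, counting zeros.
3. Compute r = probe mean / largest probe mean in the same gene. Also plot each granzyme probe's share, which is its mean divided by the sum of that gene's probe means. This plot matters most, because it shows whether the two totals rest on different numbers of probes.
4. Remove probes with r below 0.2. Since that value is heuristic, view the distribution of r and repeat at 0.1 and 0.3. Ratios for scarcely detected genes mean little.
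5. Count the survivors. Losing around a third would be unsurprising, but it is not a goal. Apply one list to both runs, because separate lists could create a batch effect.
6. Verify that the leading granzyme probes mark natural killer and cytotoxic T cells, since a strong signal may be off-target. Check whether any removed probe is informative in a rare subset.
7. For each cell and gene, divide the summed retained counts by the number of retained probes. Then normalize and redraw the chart beside the original.

Filtering and averaging is not established as more accurate, and neither chart measures absolute abundance. If the gap depends on the processing, the claim should go. Default sums remain adequate for most comparisons of GZMB between resting and stimulated cells, and they should be kept for models that need integers.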